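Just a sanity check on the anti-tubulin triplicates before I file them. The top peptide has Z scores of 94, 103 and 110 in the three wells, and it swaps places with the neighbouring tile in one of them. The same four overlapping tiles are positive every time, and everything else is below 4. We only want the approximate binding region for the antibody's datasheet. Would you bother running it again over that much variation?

No, I'd file them. Scores of 94, 103 and 110 vary by only about 8%, which is good agreement for this kind of assay. Overlapping tiles that share an epitope often swap places through counting noise alone. What matters is that the same four come up in every well, with everything else far behind.

For the datasheet, I'd record:

- The residue range covered by the four tiles, with their shared stretch given as the likely binding region. If they don't all share a stretch, just report the full span.
- The tubulin isotype, species and accession number, so that the numbering is unambiguous.
- The antibody lot and method, noting that all three replicate wells agreed.

You could word it as "Binds within approximately residues X to Y, as mapped with overlapping peptides." I wouldn't single out the top tile, since its rank doesn't define the epitope any better than the overlap does.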